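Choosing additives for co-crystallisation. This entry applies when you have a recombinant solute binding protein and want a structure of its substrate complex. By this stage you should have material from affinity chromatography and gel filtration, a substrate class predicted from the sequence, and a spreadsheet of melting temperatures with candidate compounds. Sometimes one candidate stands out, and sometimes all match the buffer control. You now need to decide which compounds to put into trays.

1. Reject no candidate on a flat first plate. Retained host metabolites can hide a genuine substrate, even at millimolar concentration, that would give some 10 °C of stabilisation after stripping. Do not rely on the theoretical expectation that excess ligand overcomes this.
2. Dialyse with strong agitation through about four buffer changes. One bath may fail because emptied sites recapture escaping ligand.
3. Rerun the original candidates at 1–2 mM against 20–40 µM protein, then complete the predicted class. This repeat matters most, because changing panels could abandon the right compound.
4. If nothing moves, denature in 6 M guanidine hydrochloride to release stubborn ligand, refold over two dialyses and filter. Rescreen once the melt is cooperative, which demonstrates folding but not vacancy. Only then try other classes.
5. Select additives by calorimetry of compounds shifting at least about 2 °C, and their relatives, because shifts rank affinity poorly.
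6. Check stoichiometry before setting trays. If it is well below one, strip again and look for a rise, since an occupied protein could crystallise with the wrong compound.

This advice rests on few proteins. Mass spectrometry can test occupancy in yours.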